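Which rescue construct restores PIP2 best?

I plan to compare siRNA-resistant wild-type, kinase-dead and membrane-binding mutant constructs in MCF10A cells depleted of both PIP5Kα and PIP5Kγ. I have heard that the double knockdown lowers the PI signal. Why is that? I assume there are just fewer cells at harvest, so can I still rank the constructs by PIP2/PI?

Check PI for every construct before ranking any of them. The knockdown does lower PI per sample, without a significant viability loss, but that observation does not settle the reason. Your explanation is plausible and would leave the ratios intact. Reduced PI within each cell fits too, and would inflate them. In that case, a construct restoring both PI and PIP2 could look as ineffective as empty vector.

Include control siRNA, knockdown plus empty vector, and every rescue in at least three matched experiments. Compare PI after internal-standard correction alone. Use PIP2/PI only where the confidence intervals exclude PI differences capable of changing the order.

For the other comparisons, test an independent input measure, bearing in mind that protein measurements and other phospholipids are too variable in this knockdown for effects of about 20%. A 30-minute titration of CRT349, confirmed with CRT630 up to 10 µM and with PI remeasured, can test dependence on PIP5K activity, though it will not rank constructs.

Rank those you can normalize reliably, and report the others' rescue as undetermined.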